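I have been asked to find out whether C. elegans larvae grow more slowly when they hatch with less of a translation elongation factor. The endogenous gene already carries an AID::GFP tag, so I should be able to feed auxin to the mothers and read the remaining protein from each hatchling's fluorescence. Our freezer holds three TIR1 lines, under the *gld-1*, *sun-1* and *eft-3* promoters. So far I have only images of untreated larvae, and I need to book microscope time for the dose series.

My instinct is to cross in either germline line and raise the auxin until something happens, but the promoter has to be settled first. With the ribosomal protein RPS-26, *gld-1p* can leave hatchlings unchanged even at 1 mM. It acts mainly in the distal germline, so later synthesis might refill the oocytes, though nobody is sure. I will take *sun-1p*, which is also active in early embryos. Using *eft-3p* would hit the mother's soma too.

I will make both loci homozygous, give L4 mothers 250 µM IAA for 24 hours at 25°C, and keep untreated sisters as controls. Their embryos go into auxin-free chambers with food, imaged every 10 minutes. At hatching, I will divide background-subtracted GFP by body area and normalize to controls.

For a ribosomal protein I would expect a drop of only about a tenth, fading during L1, so I will fit ln(volume) against time at 2.5-6 hours. This guidance rests on one protein, and mine may differ. I will therefore check hatchling GFP in a pilot and change drivers if high doses do nothing.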